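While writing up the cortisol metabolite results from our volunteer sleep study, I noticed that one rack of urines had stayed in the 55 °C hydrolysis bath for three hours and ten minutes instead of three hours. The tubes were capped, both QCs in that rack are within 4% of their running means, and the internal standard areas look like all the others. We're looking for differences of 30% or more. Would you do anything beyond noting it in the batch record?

No, a note in the batch record is enough. Ten extra minutes adds under 6% to a hydrolysis that should already be at or near completion, and the caps prevented evaporation. Your QCs went through the same incubation and are within 4% of their means, which is ordinary assay variation and far below the 30% differences you're looking for.

You could write: "Hydrolysis at 55 °C ran for 3 h 10 min instead of 3 h. Tubes were capped, both QCs were within 4% of their running means, and internal standard areas were comparable to other racks. Results accepted."

Keep the rack in the analysis and carry on with the write-up, giving the standard three hours in your methods.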